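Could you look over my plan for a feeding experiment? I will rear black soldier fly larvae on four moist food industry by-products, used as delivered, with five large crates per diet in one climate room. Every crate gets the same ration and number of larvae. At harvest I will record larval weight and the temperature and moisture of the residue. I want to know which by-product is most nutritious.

Most people would first rank the harvest weights, trusting the room to equalise conditions. But moist feeds heat themselves on different schedules, so crates can be over 20 °C apart midway and alike at harvest. Probe every crate's core at least daily from setup, and weigh a larval sample each day. Plot both to see whether growth slowed during or after heating. Similar temperature curves throughout make heat an unlikely explanation. If they differ, report your ranking as the combined effect of each feed and the conditions it created.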